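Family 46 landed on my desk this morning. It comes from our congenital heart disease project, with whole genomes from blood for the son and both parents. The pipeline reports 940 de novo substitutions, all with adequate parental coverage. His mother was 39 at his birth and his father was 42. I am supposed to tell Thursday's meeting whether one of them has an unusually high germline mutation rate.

A count this large makes me doubt that the variants are new. A deletion in a dominant blood clone could hide one parent's transmitted haplotype, while the surviving copy supplies enough reads to satisfy the coverage filter.

My first job is therefore a chromosome plot. Should most calls share one interval, I'll check each parent there for a collapse in heterozygous genotypes relative to other samples, plus occasional reads matching the son's alleles. Given both, I'll exclude the interval. If the remainder suits their ages, I'll report no evidence of a raised rate.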